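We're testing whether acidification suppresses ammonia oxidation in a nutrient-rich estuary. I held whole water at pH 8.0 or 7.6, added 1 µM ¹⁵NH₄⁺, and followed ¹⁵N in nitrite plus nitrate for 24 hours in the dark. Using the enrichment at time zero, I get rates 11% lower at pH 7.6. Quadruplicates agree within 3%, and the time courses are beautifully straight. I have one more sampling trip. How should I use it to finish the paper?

Use the trip to find out whether the 11% survives a check for label dilution. Your community releases unlabeled ammonium while consuming tracer, so ammonium's ¹⁵N fraction, F, falls. You have calculated approximately the true rate multiplied by mean F/initial F. Faster turnover at low pH could therefore produce the entire decrease. Quadruplicates share that bias, and even a halving of F, which lowers the estimate by nearly 30%, leaves the plot looking straight.

1. At each pH, prepare two sets of replicate bottles. Give one 1 µM ¹⁵NH₄⁺ plus 1 µM unlabeled nitrite, and the other 1 µM ¹⁵NO₂⁻ plus 1 µM unlabeled ammonium.
2. Sample at 0, 8, 16 and 24 hours for the concentrations and ¹⁵N fractions of nitrite and nitrate. Destroy nitrite with sulfamic acid before the nitrate analysis.
3. If you can, measure F at those times in the ammonium-labeled bottles, and divide their product slopes by its time average.
4. In the nitrite-labeled bottles, oxidation of ammonia appears as an input of unlabeled nitrite, regardless of ammonium turnover. With f as nitrite's mean ¹⁵N fraction over an interval Δt, calculate nitrite oxidation as N = Δ[¹⁵NO₃⁻]/(f × Δt). Ammonia oxidation is then Δ[¹⁴NO₂⁻]/Δt + (1 − f) × N.
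5. Verify that the ¹⁵N leaving nitrite turns up in nitrate, because the equations allow no other sources or sinks. If ammonium is subsaturating or differs with pH, also compare rates divided by ammonium concentration.
6. Compare the pH effect between methods. A gap between them that changes with pH points to a treatment-dependent bias.

If oxidation is very slow relative to the nitrite pool, the nitrite approach may be too insensitive, making step 3 essential. Claim suppression only if the corrected or independent rates show it. Until then, your rates are apparent, and slower oxidation is indistinguishable from greater dilution.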